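Does a material keep its properties when you process it differently? Gelatin methacryloyl, a hydrogel, can be over ten times softer when printed into a bath of gelatin particles than when cast, probably because trapped particles melt and leave pores. Estimates based on castings make prints seem too much like castings. A number describes a material's history as well as its composition.

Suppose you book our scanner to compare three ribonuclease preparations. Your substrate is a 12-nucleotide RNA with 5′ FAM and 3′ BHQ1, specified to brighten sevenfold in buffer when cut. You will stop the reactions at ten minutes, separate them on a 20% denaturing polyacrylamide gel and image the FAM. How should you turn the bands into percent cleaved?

Your specification also describes a material that has skipped a processing step, and using it assumes that the step changes nothing. Probe in buffer corresponds to the casting, and probe after electrophoresis to the print. If the run weakens quenching, multiplying the intact band by seven invents uncut RNA, and all three preparations look sluggish. Only the pattern is shared with printing, so the actual change has to be known separately.

BHQ1 can in fact lose most of its quenching in a denaturing gel, probably through chemical modification. Intact probe can be about 60% as bright as product, in which case a sevenfold correction reports a half-cleaved sample as 20% cleaved. That figure rests on one probe, so we ask you to measure your own.

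Load equimolar intact and fully cleaved standards beside your samples, with no-enzyme and inactive-enzyme controls to locate the full-length band. Scan before staining and subtract background. Divide the cleaved standard's intensity by the intact standard's to obtain f. For each sample, with product intensity P and intact intensity S, report the fraction cleaved as P/(P + f × S).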